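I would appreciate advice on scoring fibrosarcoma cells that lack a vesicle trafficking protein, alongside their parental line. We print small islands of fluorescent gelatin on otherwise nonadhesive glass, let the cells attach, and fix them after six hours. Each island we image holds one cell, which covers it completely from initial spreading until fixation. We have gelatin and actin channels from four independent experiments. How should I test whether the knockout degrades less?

Measure degradation beneath each cell, just as you normally would.

A trafficking mutant does call for extra care on a continuous coating. There, protease released on vesicles can attack exposed gelatin, and this can change more than digestion under the cell. One then scores outside spots separately per unit of cell-free area, and films the cells on that coating to assess footprints. Your cells each cover their whole island and stay on it, so there is no exposed gelatin to score and nowhere to leave a trail.

Blind the images, outline each cell from its actin, and count dark spots within the island. Use empty islands from a coverslip incubated without cells to check for printing defects. For each line, report the percentage of cells with any spots and the spots per degrading cell. If the holes run together, report degraded area instead, using one threshold throughout.

Compare the lines using the four experiment-level values. The result will tell you whether the knockout digests less of the matrix it is sitting on.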